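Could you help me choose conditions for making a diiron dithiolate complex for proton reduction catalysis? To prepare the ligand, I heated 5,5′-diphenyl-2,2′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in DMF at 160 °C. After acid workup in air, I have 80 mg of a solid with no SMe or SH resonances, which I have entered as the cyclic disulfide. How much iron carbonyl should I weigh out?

First establish that your ligand still has two sulfurs. Your deprotection can remove one and produce mainly the dibenzothiophene, which also lacks those resonances and cannot supply your dithiolate.

Request a soft-ionization accurate mass. The neutral disulfide is 368.069, whereas the dibenzothiophene is 336.097. A narrowly split doublet well above δ 8 would be an early warning of its bay protons.

Precedent is slim, so let the measurement decide. If both sulfurs remain, calculate the iron charge. Otherwise, try a cooler or shorter deprotection, following the sulfur count as you go.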